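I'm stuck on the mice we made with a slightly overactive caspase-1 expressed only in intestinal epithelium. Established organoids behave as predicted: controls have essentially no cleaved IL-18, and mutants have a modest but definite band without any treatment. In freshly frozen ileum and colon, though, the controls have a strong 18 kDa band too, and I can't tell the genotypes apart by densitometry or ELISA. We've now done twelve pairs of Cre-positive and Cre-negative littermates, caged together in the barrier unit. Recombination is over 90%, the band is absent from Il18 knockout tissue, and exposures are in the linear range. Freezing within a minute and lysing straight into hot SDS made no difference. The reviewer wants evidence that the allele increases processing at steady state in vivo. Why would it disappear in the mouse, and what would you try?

Most likely the microbiota is already driving IL-18 production and processing in both genotypes. Organoids are sterile, so a little extra caspase-1 activity stands out, whereas in the mouse it's swamped by normal activation. Co-housing equalizes that background without removing it. Barrier housing still leaves plenty of stimuli, sometimes including Tritrichomonas, which raises epithelial IL-18 and often isn't excluded.

I'd compare littermates germ-free, alongside age- and sex-matched barrier groups. Control IL-18 should nearly disappear, while mutation-driven cleavage can persist, as your organoids suggest it will. Ask a gnotobiotic facility about embryo transfer now, and the editor for several months. Confirm sterility by culture and 16S PCR, blot whole ileum and colon, and test the genotype-by-housing interaction to check for masking. Pro-IL-18 may change too, so report both forms and their ratio. If the control band fades and the mutant band persists, you have your evidence.

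If you can't rederive, compare both genotypes with and without two to three weeks of antibiotics, starting with five or six per group. A usual mix is ampicillin, neomycin and metronidazole at 1 g/L each, plus vancomycin at 0.5 g/L. Watch their weight, because metronidazole puts them off drinking. Check a cecal wet mount for protists and confirm bacterial depletion by 16S qPCR. Depletion is incomplete, so a negative result won't settle it.

If the control band stays, blot EDTA-stripped epithelium, since other cells could be contributing, though you may detect only precursor there. Mutants might also export the extra IL-18 rather than accumulate it, so collect serum and short explant supernatants for an assay specific to the mature form. Check serum now, since it can differ even with normal flora.

For the reviewer, show the conventional mice too, and describe a positive result as increased constitutive processing in vivo, revealed by removing the microbiota. I wouldn't blot more pairs under the present conditions.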